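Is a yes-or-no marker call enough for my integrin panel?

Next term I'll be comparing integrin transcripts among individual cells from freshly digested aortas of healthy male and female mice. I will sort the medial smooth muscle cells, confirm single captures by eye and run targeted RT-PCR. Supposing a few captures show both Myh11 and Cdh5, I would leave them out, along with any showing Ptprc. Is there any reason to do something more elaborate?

Best answer: An aortic digest releases muscle, endothelium and blood cells into one suspension, and no sort separates them perfectly. An occasional capture will therefore show the muscle marker Myh11 together with the endothelial marker Cdh5.

Whether you can simply drop that combination depends on which population you are after. Freshly isolated mouse aortic endothelial cells are weakly positive for Myh11 across the board in single-cell RT-PCR. Someone studying them would lose the lot with a yes-or-no call, and would need to compare transcript levels against muscle from the same preparation.

You are collecting the smooth muscle itself, and the difficulty does not run in that direction. Removing Cdh5-positive captures from sorted mouse aortic smooth muscle works and leaves your target population available for analysis.

Stay with your plan. Take single cells that express Myh11 and the reference genes Gapdh and Hprt, discard those with any Cdh5 or the leukocyte marker Ptprc, and compare integrins between the sexes in the remainder.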